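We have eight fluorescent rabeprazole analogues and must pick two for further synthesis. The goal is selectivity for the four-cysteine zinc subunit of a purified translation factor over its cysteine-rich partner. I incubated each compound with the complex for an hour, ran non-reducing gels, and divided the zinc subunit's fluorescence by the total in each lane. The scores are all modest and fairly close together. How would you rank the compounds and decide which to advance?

Repeat the panel with N-ethylmaleimide (NEM) added before the probes, and cut labelling to minutes. These compounds attach as disulfides, which free thiols can cleave or shuttle onto the partner. After an hour, your scores may reflect that redistribution more than initial selectivity, even if you quench at the end. NEM blocks those thiols, while zinc largely shields its own cysteines without preventing probe capture.

The gain is not well established across proteins, so first test one analogue with 0, 1, 10 and 50 mM NEM. Adopt the lowest level giving a sharp, selective band.

Use pH 7.5 buffer lacking reductants and chelators. Pretreat for 10 minutes at room temperature, keep the NEM in, and add each analogue to 1 µM. Stagger the tubes so that each receives non-reducing sample buffer at 2.5 minutes. Confirm that reduction erases the signal.

Shortlist compounds that reproducibly label the zinc subunit strongly. NEM destroys some zinc sites, so these intensities are not occupancies. It also hides direct reactions with the partner's free cysteines, so assess that reactivity on the isolated partner before choosing your final two.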